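How much does a good intermediate result promise? In gene repair, an inserted reporter driven by its own promoter can light up many cells that make almost none of the therapeutic protein. The reporter's promoter possibly silences the one on which that protein depends.

In microfabrication, channels cast in a water-softening composite can have excellent depth on leaving the mold, only to flatten during soaking and heat bonding. Both inspections overrate the product because it has yet to meet a further requirement, and they cannot see it fail.

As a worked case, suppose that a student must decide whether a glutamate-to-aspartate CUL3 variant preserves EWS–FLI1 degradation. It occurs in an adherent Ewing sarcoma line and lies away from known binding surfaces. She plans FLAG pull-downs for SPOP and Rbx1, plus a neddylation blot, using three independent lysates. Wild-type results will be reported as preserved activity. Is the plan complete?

An assembled, neddylated ligase corresponds to the glowing cell and the freshly cast channel. Its untested requirement is to capture and ubiquitinate substrate, so her plan can mistake a defective enzyme for a working one.

The analogies cannot identify the vulnerable step, but limited evidence from CUL3 points to capture. The conservative substitution E358Q, also outside known interfaces, leaves all three readouts normal while impairing degradation, apparently by weakening SPOP–substrate binding.

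She should first measure normalized substrate abundance, S, at matched expression and calculate (S_vector − S_variant)/(S_vector − S_wild-type). Provided that wild type clearly lowers substrate, one means normal activity and zero means none. Next she should compare EWS–FLI1 recovered per SPOP in all three conditions, after brief proteasome inhibition. Lastly, she should deplete CUL3 and SPOP separately in the variant line and several wild-type lines. A rise confined to the wild-type lines, with depletion effective throughout, would suggest that her line's pathway is already inactive.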